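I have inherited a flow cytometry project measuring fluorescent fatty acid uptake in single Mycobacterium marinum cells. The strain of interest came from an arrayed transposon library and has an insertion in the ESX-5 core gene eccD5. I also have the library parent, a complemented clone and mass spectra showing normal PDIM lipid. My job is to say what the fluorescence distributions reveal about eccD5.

A library contains only insertions that cells survived, and surviving without ESX-5 favors an already leaky envelope. Such cells can still make PDIM, so my spectra cannot clear this clone. Before interpreting fluorescence, I will compare inhibition zones around ampicillin and clavulanic acid discs on triplicate lawns of parent, mutant and complement, since these drugs must cross the outer membrane. If the mutant is hypersensitive and stays so after complementation restores PE_PGRS secretion, I will suspect a second defect. I can then assign eccD5 only the shifts that complementation reverses, within that background.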